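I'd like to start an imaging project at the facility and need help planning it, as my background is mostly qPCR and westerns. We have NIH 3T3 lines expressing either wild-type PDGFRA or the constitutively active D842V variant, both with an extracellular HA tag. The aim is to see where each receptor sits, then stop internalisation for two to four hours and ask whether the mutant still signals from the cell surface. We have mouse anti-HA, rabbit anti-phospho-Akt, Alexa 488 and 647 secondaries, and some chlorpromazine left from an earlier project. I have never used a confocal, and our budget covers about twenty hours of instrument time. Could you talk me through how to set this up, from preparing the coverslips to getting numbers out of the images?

I'd image fixed cells for location and use westerns as your main signalling readout. Seed about 30,000 cells per well on fibronectin-coated #1.5 coverslips in 24-well plates, then starve overnight in 0.5% serum.

Pilot chlorpromazine at 10 to 30 µM for 30 minutes to four hours, checking that fluorescent transferrin uptake stops and total receptor holds steady, especially the mature upper band. It can be toxic and lower Akt signalling itself, so confirm with AP-2 siRNA. Include vehicle, untagged cells and wild type given 50 ng/ml PDGF-AA for ten minutes, with and without drug.

Both treatments block clathrin uptake, which can divert mutant Kit, a PDGFRA relative, into raft-dependent uptake and degradation. This varies between labs and may not apply to PDGFRA, so if your mature band fades, compare vehicle, clathrin block, the raft disruptor filipin (1 µg/ml) and both, looking for a restored band and surface staining.

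Fix in 4% formaldehyde for 15 minutes and block with 3% BSA. Stain surface receptor with anti-HA (try 1:500) and anti-mouse 488, then permeabilise with 0.1% Triton for phospho-Akt (1:200) and anti-rabbit 647. Permeabilise duplicate coverslips first to show total receptor, and mount with DAPI.

Allow four hours for training, four for piloting and twelve for three independent experiments. Ask staff to save a sequential 63x oil setup with a one Airy unit pinhole and no saturation in your brightest sample, then keep it fixed.

In Fiji, outline about 30 cells per condition, chosen without viewing phospho-Akt, and measure background-subtracted intensities. Run statistics on experiment means. Increased surface HA with sustained phospho-Akt supports surface signalling, especially if the D842V inhibitor avapritinib abolishes that phosphorylation.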